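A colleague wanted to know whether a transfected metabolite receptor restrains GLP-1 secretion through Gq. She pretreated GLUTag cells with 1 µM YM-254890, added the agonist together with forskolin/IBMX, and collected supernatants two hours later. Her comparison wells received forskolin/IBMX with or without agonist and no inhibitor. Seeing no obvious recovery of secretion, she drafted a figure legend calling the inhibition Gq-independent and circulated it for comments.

Review: The legend goes beyond what this design can show. YM reduces forskolin/IBMX-stimulated secretion even in GLUTag cells lacking the receptor. It could have lifted the receptor's inhibition while imposing its own, leaving release low. Whether that suppression reflects basal Gq activity or an off-target action is unknown. It persists at 100 nM, so dilution will not cure it, and omitting IBMX is not a safe fix.

The essential change is to stimulate with 300 nM phorbol 12-myristate 13-acetate (PMA). It acts on protein kinase C, below Gq, and roughly quadruples release over two hours in 1 mM glucose without detectable interference from YM.

Before repeating, she should find the smallest YM concentration that almost fully blocks the agonist's calcium signal, beginning around 100 nM with a 15–30 minute preincubation. The calcium response to 15 mM KCl must be preserved.

The new layout needs unstimulated, PMA and PMA-plus-agonist wells, all with and without YM, for both receptor and empty-vector transfections. She should first establish that YM spares PMA alone, then that the agonist still inhibits. PMA can leave agonist effects modest and erase constitutive inhibition. If nothing is detectable, 50 mM KCl is a less proven fallback. An effect seen only under forskolin/IBMX would warrant a tentative conclusion pending genetic confirmation.

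For each independent experiment, she should report raw secretion alongside 100 × (PMA with agonist / PMA alone − 1), calculated separately for vehicle and YM. Weaker inhibition under YM would favor Gq. Equal inhibition with blockade verified would support her legend.

Alongside this, she should probe Gi/o using 100 ng/mL pertussis toxin overnight, checking that it relieves inhibition by 1 µM somatostatin. She can keep forskolin/IBMX there because the toxin spares it. The readout must remain GLP-1, as calcium and cAMP need not track release.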